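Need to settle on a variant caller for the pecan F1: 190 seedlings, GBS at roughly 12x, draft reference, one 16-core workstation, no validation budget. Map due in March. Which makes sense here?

I'd use bcftools mpileup and call, run jointly on the seedlings and both parents. It is fast, needs no training data, and should finish within a day or so on your workstation. At 12x, filtering and good parental genotypes will matter more to the map than the caller.

Trim adapters, align with BWA-MEM, and skip duplicate marking, since GBS reads share start positions by design. In mpileup, set minimum mapping and base quality to 20, request the AD and DP format fields, and raise the depth cap to about 1,000 per file. Call with -mv and request GQ. Split the genome into regions and run them as parallel jobs, because the threads option mainly speeds up compression.

Keep biallelic SNPs with QUAL of at least 30, mask genotypes below 8 reads or GQ 20, and require calls in about 80% of seedlings. Map with sites where about 40 to 60% of seedlings are heterozygous, since false heterozygotes can turn monomorphic sites into SNPs even at high GQ. Remove sites with unusually high depth or impossible segregation, and keep one SNP per tag. Aim for 30x or more on the parents, merging any replicates, and check for selfs and stray pollen before mapping.

Build the map in Lep-MAP3, expecting 16 linkage groups. It accepts genotype likelihoods, so you can skip the genotype masking if that costs too many markers. Let linkage determine the order, since the draft may contain misjoins.

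The family also provides free validation. Before filtering on segregation, sort all sites by heterozygosity and count errors separately: minor allele calls below 20% (AA×AA), homozygous seedlings above 80% (AA×aa), and, in between, minor allele homozygotes where that allele's frequency is at most 0.37 (AA×Aa). Compare callers or cutoffs at equal numbers of mappable calls, since GQ scales differ. Close double crossovers expose the remaining bad markers.

FreeBayes is an equally reasonable choice if you already run it, though it can be memory hungry in deep repeats. GATK adds time and complexity for little gain here. Stacks de novo is the fallback if the draft is so incomplete that many reads won't align.

Run the parents and 20 seedlings through calling and filtering first to catch problems, and aim for a rough full map by January so that there is time for one rerun.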